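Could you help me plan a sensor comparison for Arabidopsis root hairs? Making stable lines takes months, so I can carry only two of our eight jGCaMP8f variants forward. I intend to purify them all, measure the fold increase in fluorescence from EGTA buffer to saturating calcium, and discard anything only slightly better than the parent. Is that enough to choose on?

A quick screen could label your most useful variant "only slightly better." Cytosol contains magnesium, and 2 mM magnesium strips purified jGCaMP8f of about three quarters of its range by brightening its calcium-free state. F366H and F366A are much less affected, so their lead looks smaller without it.

The size of this effect under plant cytosolic conditions is not established, so check your panel. Split each protein, including the parent, in EGTA buffer at your target pH and temperature. Give one half about 1 mM free Mg²⁺ and the other KCl of equal ionic strength. Measure saturated divided by calcium-free fluorescence in triplicate, keeping pH steady. If any variant-to-parent ratio shifts beyond scatter, shortlist with magnesium, even if the order holds. Otherwise, your original screen stands.

This check addresses range alone. It cannot explain differences in cells, where affinity, resting activation or pH sensitivity may matter, and purified ranges mispredict some cell types. Image both finalists beside the parent and an established sensor in root hairs, and keep the best performer there.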